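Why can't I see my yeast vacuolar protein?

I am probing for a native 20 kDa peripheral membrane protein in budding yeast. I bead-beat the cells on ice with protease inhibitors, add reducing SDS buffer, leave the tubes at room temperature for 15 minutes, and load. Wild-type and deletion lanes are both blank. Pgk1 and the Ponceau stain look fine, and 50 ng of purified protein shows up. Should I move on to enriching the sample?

Yes, enrichment is the sensible next step. When a membrane-associated protein goes missing, I first check whether the extract was boiled, because heating in SDS can abolish the band even for a small, soluble protein. In that case I would compare heated and unheated portions before anything else. Your samples went from ice to room temperature to the gel, so heat loss cannot explain these blanks.

That leaves the ordinary question of sensitivity. Seeing 50 ng shows that the antibody recognizes the protein, but a lane of lysate may contain far less. Spike a dilution series of purified protein into deletion extract, prepare it as you already do, and note the smallest amount you can see.

Meanwhile, clear unbroken cells from fresh lysates of both strains, pellet the membranes, and blot equal amounts of each pellet with your present sample treatment. Accept a band only if the deletion strain lacks it. If nothing appears, report the protein as not detected and state the detection limit, since it may be expressed below that level.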